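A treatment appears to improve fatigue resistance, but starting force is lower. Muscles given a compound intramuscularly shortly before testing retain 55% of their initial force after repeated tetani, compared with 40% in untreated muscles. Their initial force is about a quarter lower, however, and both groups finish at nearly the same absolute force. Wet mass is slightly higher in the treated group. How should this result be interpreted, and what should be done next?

This does not yet show improved fatigue resistance. If untreated muscles start at 100 and finish at 40, treated muscles start at 75 and finish at about 41, so the higher percentage comes from the smaller denominator.

The likeliest explanation is injury from the injection. In a small isolated muscle such as rat EDL, lengthwise needle passes alone can cost this much tetanic force, probably because each track crosses many fibers. Retained fluid or swelling would account for the extra wet mass without necessarily causing the weakness. Weakened muscles can appear to fatigue less because they use less energy per tetanus or have lost the contribution of their most fatigable fibers. The compound could also depress force directly, but an untreated control cannot separate these effects.

Next, compare untreated, needle-only, vehicle-injected and compound-injected muscles, matching needle passes, timing, volume, pH and osmolality. Measure maximal tetanic force before and after dosing where possible. If the needle alone reproduces the pattern, use fewer or shorter passes. If vehicle adds to the loss, check the solution and use a smaller volume. Bath or systemic dosing avoids both problems. If only the compound produces it, run a dose series.

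Report absolute force throughout, the force-time integral and recovery at 10 to 30 minutes. Check wet-to-dry mass too, since added water lowers calculated specific force. A real benefit should appear as more force sustained than with vehicle, or slower fatigue at comparable starting force.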